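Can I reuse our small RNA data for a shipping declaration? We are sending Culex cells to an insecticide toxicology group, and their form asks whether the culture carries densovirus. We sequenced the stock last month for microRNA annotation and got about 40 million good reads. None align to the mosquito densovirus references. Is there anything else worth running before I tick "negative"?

Most people would first loosen the alignment or sequence deeper. That can recover divergent or rare reads, but it cannot find RNAs the cells never produce. Mosquito cells can harbor densovirus with essentially no viral small RNAs, even when another infected stock of that line is full of them. The direct evidence is limited and comes from Anopheles, so I cannot give you a miss rate for Culex. Checking your own cells resolves the question.

Run PCR on DNA from the batch you will ship, using two viral amplicons, a host gene, a positive control and a water blank. To look for transcripts, run RT-PCR on random-primed cDNA, comparing untreated, DNase-treated and RNase-treated RNA. Transcript signal survives DNase and requires reverse transcriptase. Look for agreement between amplicons, and test further regions if you suspect an integrated fragment.

Declare "virus not detected" only after a negative test with working controls. Report a confirmed positive as infected. If the form must go today, write "undetermined; no viral small RNAs detected."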